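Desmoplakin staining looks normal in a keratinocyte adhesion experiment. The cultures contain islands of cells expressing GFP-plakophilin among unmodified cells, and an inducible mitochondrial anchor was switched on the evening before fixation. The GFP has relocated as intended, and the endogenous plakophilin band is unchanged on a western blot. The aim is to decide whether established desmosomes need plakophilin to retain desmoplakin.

The standard reading is that endogenous protein has compensated, but an overnight endpoint cannot distinguish protection from release followed by repair. Rapidly withdrawing a tagged scaffold may disable its untagged counterpart without altering the band, and may cause effects that knockouts lack.

Above all, collect earlier. Use induction fast enough to give a clear starting point, fix when GFP leaves the borders, and sample each hour thereafter. Reattachment could take under an hour, so inspect the border pattern as well as its brightness.

Next, map the response into the unmodified cells, which may share it. Record cytoplasmic desmoplakin in same-sized, border-free circles, row by row around each island. Average by culture and use only rows at baseline for comparison.

Locate endogenous plakophilin by staining, and include uninduced, inducer-only and anchor-only cultures. Verify positives with a cleavable construct, excluding desmoplakin degradation and general junction damage.

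This behavior is known from fly Dishevelled and may not extend to desmosomes. Check by repeating at several expression ratios, including a null background.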